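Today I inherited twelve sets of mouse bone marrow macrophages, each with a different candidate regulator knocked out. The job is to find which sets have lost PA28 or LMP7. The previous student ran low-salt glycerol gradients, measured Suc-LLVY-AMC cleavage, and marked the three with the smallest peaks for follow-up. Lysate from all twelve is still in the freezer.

Nine sets were dismissed on activity alone, and they could include real hits. A macrophage peak can stay nearly full-sized without PA28, while LMP7 loss has been linked to smaller, similar and larger signals. That conflict between labs is unresolved, so I cannot assume any pattern applies here. I will probe all twelve lysates for PA28β and LMP7 and rebuild the shortlist from those blots. Before peak size influences any decision, I will check what it does in wild-type, PA28-null and LMP7-null macrophages prepared our way.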